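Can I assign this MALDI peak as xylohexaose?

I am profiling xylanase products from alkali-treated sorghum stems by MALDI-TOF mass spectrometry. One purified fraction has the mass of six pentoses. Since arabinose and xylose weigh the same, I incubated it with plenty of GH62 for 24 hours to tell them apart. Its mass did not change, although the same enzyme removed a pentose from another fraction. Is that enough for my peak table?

No. A xylotetraose with arabinoses on consecutive xyloses could give exactly that result. Active GH62 can fail when the xylose beside its target also has a side chain, however you detect the products.

Digest fresh portions separately with GH62 and GH51, keeping an untreated portion and a positive control with isolated arabinose. Look for losses of 132 Da per pentose in underivatised samples.

Loss with GH51 alone points to crowded arabinose, and two residues would remove 264 Da. Loss with both points to isolated arabinose. No loss leaves either a linear chain or capped arabinose. A GH3 xylosidase known to remove xylose caps, followed by GH51, can help, but GH3 may be blocked by crowding or may trim the backbone.

Compare the final product with a linear standard by chromatography, and assign linkages by NMR or tandem mass spectrometry after permethylation.

Not every laboratory sees this difference, and it is not established for whole enzyme families. Verify it with your enzymes on reference compounds carrying isolated and adjacent arabinoses.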